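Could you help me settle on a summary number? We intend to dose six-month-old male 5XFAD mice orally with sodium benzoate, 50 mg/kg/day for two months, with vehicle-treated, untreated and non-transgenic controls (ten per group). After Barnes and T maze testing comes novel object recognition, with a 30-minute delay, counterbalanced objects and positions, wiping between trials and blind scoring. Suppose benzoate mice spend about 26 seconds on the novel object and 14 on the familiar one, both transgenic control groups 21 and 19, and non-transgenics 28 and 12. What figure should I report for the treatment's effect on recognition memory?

Your readout is time spent investigating each object, which depends on willingness to explore and object appeal as well as memory. If benzoate did nothing for recognition, you would expect the treated mice to divide their time much like the vehicle group, close to evenly, however active they were.

The main alternative to consider is that benzoate changes movement or motivation. That could affect Barnes escape times and raw seconds at the novel object. Here, though, every group explores for 40 seconds in total, and the treated mice shift five seconds from the familiar object to the novel one. A general rise in activity would tend to increase both times. It would have to change exposure during familiarisation substantially to produce this pattern indirectly, and the matched test totals give no reason to suspect that.

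A favoured object, side or scent could also create a preference without recognition. It would need to follow novelty consistently and act more strongly in treated mice, which is unlikely with counterbalancing and wiping. The identical vehicle and untreated results also argue against an effect of dosing itself.

I would report the discrimination index, calculated as novel minus familiar time divided by their sum, and give the treatment effect as an increase of 0.25 over vehicle. The indices are 0.30 for benzoate, 0.05 for both transgenic control groups and 0.40 for non-transgenics, equivalent to novel-object preferences of 65%, 52.5% and 70%. Calculate the index for each mouse, then report the difference in group means with its 95% confidence interval. You can reasonably describe this as improved recognition memory at a 30-minute delay, with roughly 70% of the transgenic deficit closed as a secondary description.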